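Reading an unchanged early growth rate as "nontoxic" would be a mistake. Bacteria followed by their heat output pass through several metabolic phases, and an additive can spare the first while altering the next. Even within one rate, opposing changes can cancel.

Biofilm staining has a similar trap. Dissolving a whole well's stain adds the surface ring to the bottom film, so a heavy ring can conceal the bottom's response. Both numbers merge parts that behave differently.

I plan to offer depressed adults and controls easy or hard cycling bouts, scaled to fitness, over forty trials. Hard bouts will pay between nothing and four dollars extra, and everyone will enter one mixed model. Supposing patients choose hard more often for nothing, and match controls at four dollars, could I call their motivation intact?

My averages also merge parts, namely people, and any who ignore reward will mute the rest. Someone who always pedals hard is my heavy ring. A surplus of such patients would inflate low-reward effort and cover a high-reward deficit in the others.

So I couldn't conclude that yet. In grip tasks, always-hard responders can be about three times as common among patients, though labs disagree and cycling needs its own check. I can't trust random effects to absorb them. I'll plot each rider, count them by group, and report the model with and without them. Since removal itself lowers the mean, I'll show the counts beside both fits.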